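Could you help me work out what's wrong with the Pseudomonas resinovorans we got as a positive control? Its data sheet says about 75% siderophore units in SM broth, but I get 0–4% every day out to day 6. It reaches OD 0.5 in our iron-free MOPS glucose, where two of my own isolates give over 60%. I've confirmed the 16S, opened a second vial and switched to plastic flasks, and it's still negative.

The glucose is my best bet. Siderophore output can change enormously with carbon source, and P. resinovorans can be CAS-negative on glucose yet produce strongly on succinate. Your own isolates show that the assay works, but not that MOPS glucose suits this strain.

Check the supplier's recipe, since SM here usually means succinate medium. Per litre, that is 4 g succinic acid, 6 g dipotassium phosphate, 3 g monopotassium phosphate, 1 g ammonium sulfate and 0.2 g magnesium sulfate heptahydrate, adjusted to pH 7.0. Grow washed cells in that, your current medium and MOPS with succinate replacing glucose, shaking at 28 to 30 °C, and assay at 24, 48 and 72 hours. Give each its own uninoculated reference, and dilute the SM supernatant and its reference fivefold in water, because that much phosphate fades CAS and could even have inflated the quoted figure.

If both succinate cultures turn positive, it was the carbon source. If only SM works, your MOPS base may carry enough iron to satisfy this strain at such modest density, so try treating the buffer with Chelex.

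Should it stay negative in properly blanked SM, ask the supplier how they measured it and switch to Pseudomonas putida KT2440 or P. protegens Pf-5. Meanwhile, desferrioxamine and one of your good isolates will serve as controls.

Before ranking or rejecting your own isolates, run them on glucose and succinate in parallel, plus another substrate if you can, since either alone can hide a good producer.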